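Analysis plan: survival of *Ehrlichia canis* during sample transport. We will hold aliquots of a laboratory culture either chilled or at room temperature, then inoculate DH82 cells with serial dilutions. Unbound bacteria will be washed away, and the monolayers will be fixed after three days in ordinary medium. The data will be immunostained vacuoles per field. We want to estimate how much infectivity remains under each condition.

**Rationale.** Bacteria that grow in vacuoles can leave them and infect nearby cells before counting. A late count can then miss original infections and include new ones. Whether this happens within three days in these cultures will be settled first.

**Pilot.** We will determine when infectious progeny appear in the medium. As a first attempt at blocking release, we will add 105 µM chloramphenicol about two hours before that time and leave it until fixation. Among sparsely infected, matched wells, one set will be fixed at drug addition. Treated and vehicle sets will be fixed at counting time.

**Decision rule.** If only the treated wells match the early count, we will retain the drug. If all three sets agree and no vacuoles have emptied, we will omit it. If treated wells lose vacuoles or develop secondary clusters, we will check the drug and add it earlier.

**Estimate.** Under the chosen schedule, we will calculate titers from dilutions where counts are proportional to dose. Surviving infectivity will be each held aliquot's titer divided by the starting titer.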